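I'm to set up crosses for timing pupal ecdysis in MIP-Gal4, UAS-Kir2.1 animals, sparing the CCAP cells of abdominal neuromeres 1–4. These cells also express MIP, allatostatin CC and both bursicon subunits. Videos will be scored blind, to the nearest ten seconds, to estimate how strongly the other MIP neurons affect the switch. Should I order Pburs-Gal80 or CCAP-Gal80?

Either way, I'd be relying on one protein to hold down another that is still there. Such restraint has a capacity, and whatever exceeds it stays active. I'm reminded of fibroblasts in which the viral protein large T supposedly disables the damage regulator p53. Sustained DNA damage still turns on p53's targets, probably because enough of it escapes.

For me, the escaping protein would be Gal4, making Kir2.1 in the neurons that trigger ecdysis. I'd expect a push toward delay, though nobody has measured it, and I could underestimate any acceleration. Seeing the pupae ecdyse wouldn't reassure me, since they can do so with incomplete suppression.

I can't deduce the better line from gene names. Qualitative staining in larvae says that CCAP-Gal80 leaves MIP-Gal4 partly active in these cells, while Pburs-Gal80 suppresses it, as does Burs-Gal80. I'll order Pburs, noting that it should leave the bursicon-negative cells of neuromeres 8–9 silenced. Before filming, I'll combine it with MIP-Gal4 and UAS-mCD8-GFP and stain at the stage I'm scoring. I want CCAP without GFP in each of the four segments, and GFP retained in my targets.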